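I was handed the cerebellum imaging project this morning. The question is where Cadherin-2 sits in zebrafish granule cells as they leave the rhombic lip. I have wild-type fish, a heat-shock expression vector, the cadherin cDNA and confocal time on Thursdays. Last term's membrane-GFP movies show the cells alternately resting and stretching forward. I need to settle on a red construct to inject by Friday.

My copy will sit on top of native Cadherin-2, so full length could stall the cells. I could delete just EC2–EC4, but the leftover tail would probably compete for catenins, as in a dominant negative. So both must go. I will keep the signal peptide, prodomain, EC1, EC5, transmembrane segment and adjacent charged residues, then substitute mCherry for the tail. That should still pair sideways with native cadherin. Since the supporting evidence is slim, I will verify association with full-length protein and check that my brightest cells migrate like unlabeled neighbors.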